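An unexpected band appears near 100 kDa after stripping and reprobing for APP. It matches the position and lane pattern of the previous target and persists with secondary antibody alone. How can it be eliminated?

This is almost certainly primary antibody from the first round that survived stripping and is being detected by your secondary. It needs removing or bypassing, because full-length APP runs at about 100 to 130 kDa and will overlap it.

I would strip once more under harsher conditions:

1. Incubate the membrane in 62.5 mM Tris-HCl at pH 6.8, 2% SDS and 100 mM β-mercaptoethanol for 30 minutes at 50 °C, with agitation, in a sealed container in a fume hood. Add the mercaptoethanol fresh. This removes tightly bound antibodies that survive mild glycine buffers.
2. Rinse generously with water, then wash six times for 5 to 10 minutes in TBST, since leftover reducing agent damages the next antibodies.
3. Block for an hour in 5% milk, apply secondary alone, and image for at least as long as you would for APP.
4. If the blot is blank, probe for APP. Harsh stripping also removes some sample protein, particularly from nitrocellulose, so include a known positive lane in your assessment if you have one.

If the band remains, apply substrate alone after another wash, or before adding secondary, to see whether old HRP conjugate is contributing. That signal can be quenched with 30% hydrogen peroxide for about 15 minutes at 37 °C, but the old primary stays bound. To bypass it, use an APP antibody from a different host with a cross-adsorbed secondary. For example, rabbit Y188 suits a previous mouse primary, and mouse 22C11 suits a previous rabbit one. Y188 will not detect secreted APP, while 22C11 also recognises APLP2.

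If you have sample left and need to quantify APP, a fresh blot is the best option, because protein loss during stripping can be uneven. Run secondary alone on a spare lane to confirm that the sample itself produces no band. In future, put targets of similar size on separate blots, or probe the weaker one first.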